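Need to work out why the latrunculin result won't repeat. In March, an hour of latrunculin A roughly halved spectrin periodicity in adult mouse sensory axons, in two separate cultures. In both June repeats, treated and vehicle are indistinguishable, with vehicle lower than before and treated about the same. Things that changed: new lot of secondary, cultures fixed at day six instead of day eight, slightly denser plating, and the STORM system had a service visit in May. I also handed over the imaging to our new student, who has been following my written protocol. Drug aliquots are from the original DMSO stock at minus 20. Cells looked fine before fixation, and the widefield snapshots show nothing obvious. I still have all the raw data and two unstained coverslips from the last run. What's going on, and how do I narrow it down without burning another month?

Your vehicle baseline has dropped, leaving latrunculin little to remove. My first suspect is fixing at day six, since the lattice matures with time in culture. Next is a change in which stretches get imaged, or poorer imaging from the handover or service, then the secondary. Healthy sensory axons may be less periodic near the soma, so ask where the student picks fields. Denser plating could contribute through bundling. Dead drug would have left treated axons looking like March controls.

Today, run both months' raw data through identical analysis, blind, choosing single axons at similar distances from the soma. If the difference returns, it was selection or analysis. Compare photons per localization, background, drift and localizations per micron. Dimmer blinks or more drift suggest buffer, illumination or optics, while sparse but bright blinks suggest labeling. Equally good data favor age or position along the axon.

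Next, stain the spare coverslips, using the old secondary on one if both are vehicle and any remains. Image them alongside the student with fresh buffer, each acquiring from the same coverslip, and check beads for focus and calibration. Recovery with one lot or operator identifies the fix, while bad beads mean calling the engineer. The position effect is uncertain in adult cultures, so compare proximal and distal stretches on a vehicle coverslip. If distal ones restore your baseline, specify that zone in the protocol.

Start a culture now at March density, and fix vehicle and treated sisters on days six and eight. That tests age in under two weeks. If only day eight works, write it into the protocol, and require a good vehicle baseline before scoring future drug runs.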